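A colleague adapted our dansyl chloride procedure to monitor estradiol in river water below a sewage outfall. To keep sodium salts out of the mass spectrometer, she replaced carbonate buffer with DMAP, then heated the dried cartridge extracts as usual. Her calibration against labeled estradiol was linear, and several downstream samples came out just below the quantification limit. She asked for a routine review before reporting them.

Repeat those samples using quinuclidine free base in acetonitrile, which should give carbonate-level yields. DMAP forfeits roughly a third of the dansyl product, enough to make borderline samples unquantifiable, and pyridine-3-sulfonyl chloride would fare worse, losing over half. Linear calibration conceals this because the labeled standard shrinks too. DMAP does suit the activated aryl fluoride MPDNP-F, so select the base reagent by reagent. As the evidence is slim, compare absolute areas from equally spiked river extracts treated with quinuclidine or carbonate and desalted alike, then redetermine the limit.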